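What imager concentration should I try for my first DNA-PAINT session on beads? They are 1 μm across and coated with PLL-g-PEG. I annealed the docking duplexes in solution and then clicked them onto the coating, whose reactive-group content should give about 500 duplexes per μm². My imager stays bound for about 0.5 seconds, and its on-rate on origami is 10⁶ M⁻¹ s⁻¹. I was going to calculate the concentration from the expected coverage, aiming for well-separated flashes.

Your plan is reasonable, and it gives a starting concentration of about 250 pM.

Expected coverage can be a very poor guide for streptavidin beads that are first saturated with biotinylated linker and then hybridized with docking strands. Those can offer only hundreds of accessible sites, about a thousandfold below nominal capacity. A concentration based on capacity then produces almost no flashes, and the site number has to come from whole-bead event counts and a kinetic simulation.

You clicked preformed duplexes onto PLL-g-PEG, a preparation that gives roughly the expected counts. There is no saturated streptavidin layer for the docking strands to enter, so proceed with the ordinary calculation.

1. Calculate the surface area. A sphere with a diameter of 1 μm has an area of π × d², or about 3.14 μm².
2. Multiply by the expected density. At 500 per μm², you have approximately N = 1,600 sites.
3. Decide how many imagers should be bound at once. An average of 0.2 per bead keeps most flashes separate.
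4. Solve for concentration. At low occupancy, the average number bound is N × k_on × c × τ, where τ is the bound time. Thus c = 0.2/(1,600 × 10⁶ × 0.5) M, which is 250 pM.
5. Choose the duration. You should get about 0.4 events per second, or roughly 700 per bead in 30 minutes. Record longer if you want most sites to appear in the image.
6. Acquire 100 ms frames with inclined illumination, adding an astigmatic lens for three-dimensional positions. Include beads with noncomplementary strands to assess background.

The evidence for this coating is limited, and coupling yields vary, so compare the first few minutes with the predicted flash rate. Lower the concentration if spots overlap, or raise it if they are sparse. You have no reason to apply a thousandfold discount to your estimate.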